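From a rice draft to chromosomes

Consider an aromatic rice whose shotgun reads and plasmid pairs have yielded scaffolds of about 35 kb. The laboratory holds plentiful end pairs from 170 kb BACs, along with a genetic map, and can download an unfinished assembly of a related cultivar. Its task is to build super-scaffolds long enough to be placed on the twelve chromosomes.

Pairs spanning five scaffold lengths usually skip immediate neighbors. Even when plentiful, they produce interwoven chains that can nearly double the apparent length. The scaffolds must therefore be lengthened first. Align them to the related cultivar's independent draft, whose breaks mostly lie elsewhere, and join those that anchor uniquely and consecutively on one of its scaffolds, with two supporting observations per join. Transfer order, orientation and rough spacing, never sequence. Verify collinearity with the map, since borrowed order can disguise rearrangements. Only then apply the BAC pairs and assign chromosomes.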